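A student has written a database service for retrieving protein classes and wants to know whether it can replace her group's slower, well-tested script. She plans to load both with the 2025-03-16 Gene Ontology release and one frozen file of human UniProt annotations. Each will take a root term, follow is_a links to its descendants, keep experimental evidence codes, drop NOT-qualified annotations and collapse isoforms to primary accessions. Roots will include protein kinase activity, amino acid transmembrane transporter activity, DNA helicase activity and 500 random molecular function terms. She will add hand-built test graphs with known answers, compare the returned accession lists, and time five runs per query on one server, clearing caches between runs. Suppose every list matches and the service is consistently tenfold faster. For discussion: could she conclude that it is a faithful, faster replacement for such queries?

Two programs can agree for uninformative reasons, so it is worth asking what the shared processing steps might hide. Keeping only experimental evidence will leave many random molecular function terms with few or no human proteins, and matching empty lists prove little. However, the three named roots should return substantial sets, and the hand-built graphs test traversal against known answers. Collapsing isoforms could also conceal a difference in which annotation brought a protein into a list. Since the required output is the list of primary accessions, such a difference would not make these answers unfaithful.

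The filters remove some real biology as well. Following only is_a links ignores other relations, and dropping NOT annotations still retains a protein that has a separate positive annotation. Those choices could matter if she claimed to have found every human kinase or helicase. Here they define the query, and both programs apply them equally. Fixing the ontology release and annotation file prevents updates from creating discrepancies, and any obsolete terms are the same for both. A bug shared by the two programs remains possible, but the script's history and the known-answer graphs make it unlikely.

Clearing caches does more than prevent the reuse of answers, because it can also force files to be read from disk again. That may penalize a script that parses text more heavily than a service with a prebuilt index. Still, avoiding repeated parsing is a legitimate advantage of a database, and its loading cost is paid only once per data update. The exact ratio could change with warm caches or many simultaneous users, but a consistent tenfold gap on one server is unlikely to be a timing accident.

I am confident that she could call the service a faithful, faster replacement for such queries on these data and this server. The risk of an untested edge case is small, and it does not justify altering the comparison. She should go ahead as planned.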